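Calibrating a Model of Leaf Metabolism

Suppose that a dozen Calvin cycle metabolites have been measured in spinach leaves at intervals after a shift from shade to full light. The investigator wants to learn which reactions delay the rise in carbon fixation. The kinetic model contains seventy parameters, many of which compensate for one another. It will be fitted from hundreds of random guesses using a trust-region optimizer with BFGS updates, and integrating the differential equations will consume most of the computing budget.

Restrict each step to a plane. Orthonormalize the gradient g and Newton direction −B⁺g into Q, where B approximates the Hessian. Minimize gᵀQq + ½qᵀQᵀBQq with ‖q‖ inside the trust radius, and move by Qq.

Solving over all seventy dimensions seems better, but usually reaches the best fit less often for the same number of gradient evaluations, however cheap the algebra. The probable cause is greater exposure to errors in B.

Because the evidence is mixed, run both solvers from the same guesses, comparing total successes and successes per gradient evaluation before committing.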